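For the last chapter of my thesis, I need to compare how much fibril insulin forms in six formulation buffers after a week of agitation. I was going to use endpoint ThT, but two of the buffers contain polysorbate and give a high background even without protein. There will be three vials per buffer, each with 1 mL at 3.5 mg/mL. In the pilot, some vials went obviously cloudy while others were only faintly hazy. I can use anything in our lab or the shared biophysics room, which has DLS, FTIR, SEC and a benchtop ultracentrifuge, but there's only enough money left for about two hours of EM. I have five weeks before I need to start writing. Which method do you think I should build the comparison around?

I'd build it around sedimentation, using the ultracentrifuge to remove aggregates and SEC to measure the insulin left in solution. That gives you a percentage converted that you can compare across buffers. Cloudiness won't do that, because it depends on how the fibrils clump as well as how much is there.

Resuspend each vial thoroughly and spin 200 µL at about 100,000g for 45 minutes. Run the upper supernatant on SEC, and compare the insulin peak area with an unagitated control in the same buffer, spun alongside. Include buffer blanks, since polysorbate can give its own peak. If the blanks absorb little, plain A280 is a quicker alternative, with 1 mg/mL insulin reading about 1.0 in a 1 cm cell.

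Insoluble insulin isn't necessarily fibrillar, so wash the pellets and check them by FTIR. Fibrils give a strong band near 1625 to 1630 cm⁻¹, whereas native-like precipitate stays near 1655 cm⁻¹. Dissolve a duplicate pellet in 6 M guanidine hydrochloride and measure its A280 to check that pellet and supernatant add up. A shortfall suggests incomplete dissolution or material stuck to the vial.

Save the EM for last, and use negative stain on three or four samples, including a cloudy one, a hazy one and one with polysorbate. Prepare the grids beforehand so that you pay only for imaging. ThT remains useful supporting evidence in the four buffers without polysorbate. I'd use DLS only to check supernatants for small aggregates, as it can't tell you fibril mass.

Spend the first week testing the method on pilot material, the second agitating and the third measuring, which leaves two for a repeat. Randomise vial positions and keep the headspace identical, because insulin aggregation is very sensitive to interfaces. If you can, withdraw 100 µL on days one and three too, in case several buffers reach completion by day seven. Plot percentage insoluble insulin with all three vials shown.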